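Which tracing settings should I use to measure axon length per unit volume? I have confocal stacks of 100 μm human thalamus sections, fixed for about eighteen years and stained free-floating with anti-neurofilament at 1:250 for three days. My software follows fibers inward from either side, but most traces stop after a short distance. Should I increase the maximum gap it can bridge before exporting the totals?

Bridging would invent connections through tissue that is probably unstained, while exporting now would underestimate length. In brain fixed that long, a single incubation can label just the outer layers. Further helpings of primary often fill in the rest, with no retrieval or clearing.

Take spare sections and give them 18–24 hours of UV in phosphate-buffered saline, so autofluorescence won't drown out thin axons. Permeabilize (0.3% Triton X-100, 30 minutes) and block (add 2% horse serum, two hours). Now comes the important bit: run your 72-hour incubation three times, mixing new 1:250 antibody each time and shaking at 4 °C. Wash, then run the two-hour, room-temperature secondary twice, also fresh.

This has little quantitative validation, especially at your thickness. Check neighbors stained for one, two and three rounds, plus a no-primary control, under identical imaging conditions. Plot signal minus background through the stack. A valley suggests inadequate penetration, while a one-way slope suggests optics. Measure length once the valley disappears, and switch antibodies if it survives three rounds.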